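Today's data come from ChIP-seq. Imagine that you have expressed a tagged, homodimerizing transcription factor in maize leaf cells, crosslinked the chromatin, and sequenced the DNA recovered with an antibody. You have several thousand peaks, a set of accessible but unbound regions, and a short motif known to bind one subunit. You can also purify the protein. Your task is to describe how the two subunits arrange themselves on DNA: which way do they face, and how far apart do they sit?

Learn the whole motif for each tight arrangement before you declare it absent. At gaps of about 0–1 bp, one subunit may prefer bases quite unlike the monomer motif. However the DNA was collected, searching for two consensus copies can then miss even the commonest dimeric site, and allowing one mismatch seldom helps.

First, count consensus pairs by orientation and gap against a background preserving monomer abundance. Trust this for separated halves, but leave empty tight or overlapping arrangements open.

Second, and most important, run high-throughput SELEX with long random inserts. Use full-length protein, since truncation can shift spacing preferences. Build matrices de novo from enriched seeds and their single-mismatch neighbors, leaving both halves unconstrained and allowing several matrices per arrangement. Ordinary discovery in a few thousand peaks undersamples long motifs. Without SELEX, you can align and orient single monomer matches and build matrices from subsets with words enriched at fixed flanking offsets. That fallback is untested, so reserve peaks for validation.

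Third, scan with each matrix, starting at p = 0.00001, and divide hits in peaks by hits in shuffled peaks. Change the altered half's informative bases and rescan. Look for a severalfold fall, without which the normal half may explain the enrichment.

Fourth, score bound and unbound windows by their best match. Compare the area under the precision–recall curve for monomers alone and with each dimer added. A gain supports an altered motif, but its absence does not disqualify a conventional one. Inspect peaks with high dimer and low monomer scores.

Finally, list the enriched conventional arrangements and validated altered ones with their matrices. If you borrowed a matrix, check whether simulated sequences selected with a looser, overlapping motif reproduce its enrichment. Confirm dimer binding by gel shift against a single-site probe.

The evidence comes from plant MYBs, and drastic changes have rarely been validated, so check each protein separately.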